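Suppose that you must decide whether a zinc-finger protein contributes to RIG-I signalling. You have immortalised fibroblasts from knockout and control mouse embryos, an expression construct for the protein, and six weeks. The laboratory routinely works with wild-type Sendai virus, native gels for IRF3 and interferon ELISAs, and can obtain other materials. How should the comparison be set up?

Routine methods would sample a forked pathway under only one condition. This detects a break in the common trunk, but damage to a fork can pass unnoticed, however large the response.

The zinc-finger protein might accordingly be dismissed in error. Wild-type Sendai can induce strong, equal interferon in both genotypes when a contributor is absent, as it does with TRAF6. Viral antagonism is a candidate explanation, and how many other proteins are masked is unknown.

Build the comparison around several stimuli: wild-type Sendai and established antagonist-deficient C or V strains at matched dose and time, Newcastle disease virus, and transfected in vitro-transcribed double-stranded RNA. For each, measure interferons and IRF3 dimers, then IL-6 and IκBα transcripts for NF-κB. Express IRF7 equally in both lines and, because stimulation degrades it, divide each phospho-IRF7 signal by total IRF7 at time zero. Use the construct to test rescue with a stimulus that reveals a defect.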